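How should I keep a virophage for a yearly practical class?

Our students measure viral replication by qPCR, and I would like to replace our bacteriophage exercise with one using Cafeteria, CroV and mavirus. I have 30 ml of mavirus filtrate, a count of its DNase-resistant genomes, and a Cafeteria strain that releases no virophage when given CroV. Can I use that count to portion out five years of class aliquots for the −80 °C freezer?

Best answer: Your count comes from DNA that capsids shield from DNase, whether or not those particles can infect. Free mavirus reportedly loses infectivity on freezing, so your aliquots could count well and still be useless. The evidence is thin, and you can check by comparing thawed and refrigerated portions in CroV coinfections.

Store the virophage inside a host genome instead. Pass fresh filtrate twice through 0.22 µm filters and add several doses to your strain, without CroV. Passage for a week, then run polymerase B qPCR on washed cells. From a culture with 0.1–0.3 copies per host genome, seed several plates at 0.3 cells per well. Screen a week later, and freeze positive clones and the unmodified strain by a tested protocol.

Before each course, expand a thawed clone, add CroV at a multiplicity of infection (MOI) of 0.01–0.1, and double-filter the lysate. Amplify once in unmodified cells, with virophage at MOI 0.01 or less and CroV at 0.1. Refrigerate the filtered harvest and use it within two weeks. Rehearse annually, since recovery after years is undocumented.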